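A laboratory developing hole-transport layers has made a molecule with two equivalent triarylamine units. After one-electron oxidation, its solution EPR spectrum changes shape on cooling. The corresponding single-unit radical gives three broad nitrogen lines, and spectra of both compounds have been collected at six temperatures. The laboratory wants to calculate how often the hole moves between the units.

A nucleus couples to the electron only while the spin occupies its site, whether or not its splitting is resolved.

Each site therefore resonates at ω = ω₀ + 2πΣaᵢmᵢ, summed over its own nuclei, with couplings aᵢ in hertz and spin projections mᵢ. Unresolved protons contribute a frequency variance of Σaᵢ²/4. Fast hopping doubles their number and halves each coupling, which halves the variance and narrows their contribution by √2.

At a finite rate k, hopping also adds broadening of approximately Δω²/(8k), where Δω is the angular frequency difference between sites. These changes can cancel. A good fit with halved nitrogen couplings and unchanged widths thus proves neither negligible protons nor fast exchange. A nitrogen-only exchange model omits the narrowing, so it should fit poorly or compensate with excessive k.

The remedy follows from this.

1. Fit the resolved couplings of a monomer that includes the linker.
2. Record frozen-solution ¹H ENDOR of both compounds. Agreement supports transferring the couplings.
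3. Simulate the ENDOR from DFT values. If DFT overpopulates the linker, fit the core spin fraction, preserving each fragment's pattern, and recalculate tensors with distributed point dipoles. These are traceless, so add contact terms, such as rescaled DFT values.
4. Include the largest isotropic proton couplings with nitrogen in the two-site exchange model.
5. Refit the monomer's residual width at each temperature using that model with negligible exchange. The apparent width already contains the protons and would count them twice.
6. Fix the residual widths and fit only k. Take bounds where the root-mean-square deviation rises by 5%.

Compare monomer and dimer near-infrared bands, because coherent delocalization invalidates this model. Exclude temperatures where a similarly sized delocalized dimer broadens through slow tumbling. The cancellation is inferred and experimental support comes from one dimer, so measure your own bias by fitting with and without protons.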